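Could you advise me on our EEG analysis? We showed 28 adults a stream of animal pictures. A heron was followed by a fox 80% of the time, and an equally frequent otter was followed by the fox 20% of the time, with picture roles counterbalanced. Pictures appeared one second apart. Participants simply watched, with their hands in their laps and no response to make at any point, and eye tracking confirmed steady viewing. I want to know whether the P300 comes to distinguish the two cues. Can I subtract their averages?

Yes, use the ordinary subtraction. It becomes hard to interpret in speeded tasks, where people who know the rule get ready to respond on only some trials, and a larger P300 can accompany those quick responses. That calls for comparing cues at equal response times, and fast with slow trials of one cue. Your viewers had no response to prepare, so there is no mixture of prepared and unprepared key presses to separate.

Reject artefacts identically for both cues, correct the baseline, and take the mean parieto-occipital voltage from 300 to 600 ms. For each person, calculate the high-probability average minus the low-probability average, separately for early and late blocks. Then estimate the change in that difference, with a confidence interval across participants.

Given your counterbalancing, a difference that grows with exposure supports learned sensitivity to the cues. Whether people can state the rule is a separate question. Results on cue P300s vary between labs, so check that your effect holds in both odd and even trials.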